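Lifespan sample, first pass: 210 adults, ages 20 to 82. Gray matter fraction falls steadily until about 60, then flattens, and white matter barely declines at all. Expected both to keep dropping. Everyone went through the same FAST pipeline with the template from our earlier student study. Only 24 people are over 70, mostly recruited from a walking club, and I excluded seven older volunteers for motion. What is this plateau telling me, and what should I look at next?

I wouldn't interpret the plateau as biology yet. White matter can hold steady through midlife, but both tissues should decline after 60. I'd check these in order:

1. The student template may be pulling older brains toward young anatomy, especially if FAST used its priors throughout (-P). Rerun about 30 scans spanning your age range without -a, -A or -P, and plot the difference against age. If the gap grows, reprocess everyone without priors or with age-matched ones (-a, -A and -P). Build those by decade, borrowing older scans if needed, and average prior-free segmentations, since MNI initialization can add a bias that survives averaging. Check them against a few manually labeled older scans.

2. Your oldest participants are unusually healthy, and motion exclusions probably add to that. Compare walking club members with other recruits of similar age, and the excluded seven with those retained. Only broader recruitment really fixes this.

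3. Your denominator may shrink with age. FAST's three classes sum to the extracted brain, which omits some surrounding CSF and so hides atrophy. Plot absolute volumes and use an independent intracranial volume.

4. White matter lesions look gray on T1 and can prop up gray matter, though they wouldn't explain preserved white matter. Look for gray labels around the ventricles, and fill lesions before segmenting.

Also fit an age spline with confidence bands, adjusting for sex, since 24 people over 70 may not distinguish flattening from continued decline. If the plateau survives, cross-check with SAMSEG. Agreement would point toward your sample.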